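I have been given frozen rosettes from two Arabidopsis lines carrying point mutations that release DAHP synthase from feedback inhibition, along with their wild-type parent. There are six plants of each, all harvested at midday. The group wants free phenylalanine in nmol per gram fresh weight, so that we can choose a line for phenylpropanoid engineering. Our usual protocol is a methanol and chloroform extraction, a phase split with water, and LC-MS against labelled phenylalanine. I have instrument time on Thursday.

The water split worries me. These mutants may hold a hundred times the normal amount of arogenate, which becomes phenylalanine (Phe) under even mild acidity. With plain water I would expect about half to convert, inflating mutant Phe as much as sixfold while barely affecting wild type. Labelled Phe tracks only losses, so it would give me no warning. The essential change is to split the phases at pH 10 and stay alkaline afterwards.

1. I will make ¹⁵N-arogenate from prephenate and ¹⁵N-aspartate using prephenate aminotransferase.
2. I will extract 30–40 mg of frozen powder for an hour on ice in 400 µL of 2:1 methanol:chloroform containing 25 µM norvaline and 10 µM ¹⁵N-arogenate, then spin at 20,000 × g for 5 minutes at 4 °C.
3. To 175 µL of supernatant I will add 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10.
4. After vortexing for 5 minutes and spinning again, I will freeze-dry up to 250 µL of upper phase and resuspend it in 100 µL of 80% methanol with 1 mM NaOH.
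5. I will run zwitterionic HILIC with an acetonitrile/water gradient containing 5 mM ammonium acetate and 0.2% acetic acid.

Arogenate also converts inside the spectrometer, so I expect two peaks at m/z 164.071 in negative mode. Both will fragment as Phe. Only the one matching my standard's retention time counts, and the later one measures arogenate.

My check is the converted fraction, f, which is moles of ¹⁵N-Phe at Phe's retention time divided by moles of ¹⁵N-arogenate added, allowing for aliquots and recovery. It should be 0.05 or less. Spurious Phe is roughly f times the original arogenate pool, which could still matter here. I must correct that pool by ¹⁵N-arogenate recovery, since arogenate recovers at most half as well as norvaline.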